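Dear colleague,

A cell can make a protein, correctly addressed, and still fail to deliver it. One fluorescent sensor for the metabolite NADPH carries a suitable mitochondrial targeting peptide, yet fails to accumulate in mitochondria when its halves are joined by a long linker. A shorter linker gets it in, for unknown reasons.

Similarly, in isolated leaf cells kept dark, a protein bound for the chloroplast's internal membranes can stop in the surrounding fluid, probably because insertion needs a light-driven proton gradient. In both cases the address is sound, and something else decides arrival. Now to your plan.

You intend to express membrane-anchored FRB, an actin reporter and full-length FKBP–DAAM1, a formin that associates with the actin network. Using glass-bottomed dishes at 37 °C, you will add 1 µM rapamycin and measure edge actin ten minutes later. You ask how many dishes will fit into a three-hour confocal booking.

Your timetable treats arrival as automatic, and cargo that never arrives looks inactive. Rapamycin supplies your address by joining FKBP to FRB, but DAAM1 barely moves even in an hour, apparently because actin retains it. You could fill the session with false negatives. As with the leaf cells, you need to change the cell's condition, though only briefly, since actin is also your readout.

Budget about an hour per dish, so three at most. Record a baseline, then add 1 µM rapamycin with 500 nM latrunculin A to dismantle the filaments. Image at least once a minute for about 15–20 minutes. Once micron-sized actin foci have appeared and DAAM1 is at the membrane, wash three times within three minutes in warm medium containing rapamycin and no latrunculin. Stay with that dish and image immediately, because regrowth starts within two or three minutes.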